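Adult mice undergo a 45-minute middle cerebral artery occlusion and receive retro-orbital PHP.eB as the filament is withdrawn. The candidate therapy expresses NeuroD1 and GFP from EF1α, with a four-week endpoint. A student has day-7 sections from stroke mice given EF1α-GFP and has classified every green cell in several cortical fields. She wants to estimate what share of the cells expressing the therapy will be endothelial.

The telling detail is that PHP.eB enters through endothelium, which both stroke and NeuroD1 can alter.

Let N(i) count cells of type i, d(i) be their probability of receiving vector, and e(i) their probability of then expressing it detectably. The labeled count is L(i) = N(i) × d(i) × e(i), so the endothelial share is L(endothelium) / ΣL(i).

Borrowing the reporter's share assumes that cargo leaves these products in proportion. Yet injury and cargo can affect every factor, and a share near half can become roughly one in a hundred. It follows that L must be measured with NeuroD1-GFP in stroke mice, dosed as planned. Evidence for that magnitude is limited, so check it against stroke and healthy reporter groups.

Because L varies with time and place, count marker-stained core, peri-infarct and contralateral cells on days 3, 7 and 28. Because ratios hide totals, report densities. Because identity may change, trace lineage independently. Finally, a small product does not reveal which factor fell, so test unlabeled endothelium for vector genomes and cargo RNA.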